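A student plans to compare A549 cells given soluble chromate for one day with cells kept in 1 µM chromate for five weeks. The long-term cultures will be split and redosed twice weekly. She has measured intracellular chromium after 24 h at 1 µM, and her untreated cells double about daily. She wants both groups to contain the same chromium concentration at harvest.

Under continuous exposure, chromium in passaged A549 cells can settle at about a third of its 24 h value.

**1. Can she calculate the plateau from the doubling time?**

No. Balancing constant uptake against daily division predicts twice the first day's level, which can be about sixfold too high. Levels can fall despite redosing and slower growth. The cause is unresolved and the evidence comes from one laboratory, so she needs her own measurement.

**2. What should she measure first?**

She should pilot the long exposure for two weeks, sampling weekly to confirm a plateau, with harvest density, medium volume and time since dosing fixed. Concentration is chromium amount divided by the product of cell number and mean cell volume.

**3. How does she choose the one-day dose?**

She subtracts untreated background from both burdens and calculates acute test dose × chronic burden / acute test burden. If that gives about 0.35 µM, she tests 0.1–1 µM at the chronic harvest density, interpolates, and confirms the match in sister cultures at the final harvest.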